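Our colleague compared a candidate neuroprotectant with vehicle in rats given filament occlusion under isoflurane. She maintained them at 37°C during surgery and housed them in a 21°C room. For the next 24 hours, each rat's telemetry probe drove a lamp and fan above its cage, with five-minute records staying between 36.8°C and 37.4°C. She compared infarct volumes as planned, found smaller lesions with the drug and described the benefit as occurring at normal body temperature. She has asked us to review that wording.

Rats can remain poor at regulating temperature after waking from isoflurane, so those recovering unwarmed near 21°C may fall to about 34.5°C within an hour, even on vehicle. That concern arises when heat support ends with surgery. Here, feedback control continued for a full day, and frequent readings show that every animal stayed near 37°C, including during the period when a trough would occur. Postoperative cooling therefore did not contribute to this result. Her planned infarct comparison is appropriate, and the wording can stand as written.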